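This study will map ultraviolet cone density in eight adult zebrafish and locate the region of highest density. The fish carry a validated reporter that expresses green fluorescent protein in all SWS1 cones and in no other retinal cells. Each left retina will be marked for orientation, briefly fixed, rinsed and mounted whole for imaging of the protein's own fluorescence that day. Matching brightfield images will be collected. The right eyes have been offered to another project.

Densities will be calculated directly from fluorescent cell counts. Such counts become doubtful after wholemount in situ hybridization, whose harsh processing appears to remove photoreceptors and can lower densities or displace peaks. In that setting, the label should establish cone identity and an unhybridized retina should supply the numbers. Here the signal is already present in the living fish, and the tissue is only fixed, rinsed and mounted. A partner retina prepared for morphology would receive the same handling, so the right eyes can be released.

We will sample approximately 200 systematic random sites per retina with an optical fractionator, photoreceptor side up, aiming for a coefficient of error below 0.1. Sampling will be finer near peaks. Local density will be the number of fluorescent cones divided by frame area in mm², and dips will be examined in brightfield for ordinary dissection damage.

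Maps will be smoothed with a Gaussian kernel matched to the grid spacing. We will report peak density and position for each fish, with no adjustment for processing loss.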